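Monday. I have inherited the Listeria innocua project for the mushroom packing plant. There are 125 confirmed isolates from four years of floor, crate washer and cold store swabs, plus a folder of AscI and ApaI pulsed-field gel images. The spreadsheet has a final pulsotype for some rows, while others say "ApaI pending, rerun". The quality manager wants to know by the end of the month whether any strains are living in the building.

Before anything else, I will bring every row with a good AscI pattern into the analysis, pending or otherwise. In this species ApaI failure can belong to a whole clone. If I use only finished rows, I could lose the plant's main resident and report that nothing persists.

So I will cluster on AscI (Dice, UPGMA, 1.5% tolerance) and see where the pending rows land. If they gather in a few types across different runs, I will suspect the strains themselves.

I also need to separate those never tested from those that failed. Each failure gets one fresh plug and one rerun, with a known ApaI cutter beside it, since the XbaI marker cannot vouch for that enzyme. If the control digests and the plug cuts with AscI alone, I will write "ApaI non-typeable" into the pulsotype and stop.

I am fixing persistence now as recurrence over six months or more. I will flag single-enzyme calls, send their oldest and newest isolates for sequencing, and warn the manager that incoming crates could also explain recurrence.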